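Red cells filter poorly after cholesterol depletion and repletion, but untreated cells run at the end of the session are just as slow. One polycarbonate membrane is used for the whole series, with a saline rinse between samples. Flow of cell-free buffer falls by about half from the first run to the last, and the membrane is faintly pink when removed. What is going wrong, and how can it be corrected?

The membrane is almost certainly clogging with retained cells and debris. Slower buffer flow, pink staining and slow untreated cells all point to this, so treatment is confounded with run order.

1. Use a fresh, prewetted membrane from one lot for each sample, since saline will not clear plugged pores.
2. Measure buffer flow through each membrane first, and express cell flow relative to it at constant pressure and temperature.
3. Remove leukocytes and platelets, ideally by leukofiltration, because even a few white cells block 5 µm pores.
4. Use 0.2 µm filtered buffer and match haematocrits, at around 2 to 5%.
5. Randomise sample order, with untreated cells first and last.

If buffer flow still falls with fresh membranes, check the holder and tubing for deposits or bubbles. Repeat the comparison before concluding that repletion failed.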